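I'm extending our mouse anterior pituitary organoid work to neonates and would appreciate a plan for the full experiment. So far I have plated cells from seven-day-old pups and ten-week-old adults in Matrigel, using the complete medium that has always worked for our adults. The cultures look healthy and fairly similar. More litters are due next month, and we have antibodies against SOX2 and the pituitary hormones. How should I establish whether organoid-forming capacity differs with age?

The most important change is to add a second, leaner medium. Your adult recipe suppresses organoid formation by neonatal cells, so repeating the current design would keep underestimating them.

1. Start with your supplemented serum-free DMEM/F12 and add RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin at the doses you already use. Pup cells need all four. Leave out FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.
2. Make at least three independent preparations per age. Reserve some of each suspension to measure its SOX2-positive fraction.
3. Plate every preparation in both lean and complete medium at 10,000 cells per dome. Keep all four conditions on the same feeding schedule and count on the same day, before passaging.
4. Compare pups with adults within each medium, naming lean medium as the main comparison beforehand. Test the age-by-medium interaction in a two-way analysis with medium paired within preparation.
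5. Examine each age separately. Lean medium should put pups ahead by some tens of times, with little change in adults. If adult counts drop, your ratio is inflated.
6. Report organoids ÷ cells seeded, and also organoids ÷ (cells seeded × SOX2-positive fraction). Stem cells are a few times more common in pups, so expect a smaller advantage per stem cell.
7. Stain the organoids to verify that SOX2 is present and hormones are absent.
8. If the expected pattern fails, or you change the pups' age, remove each factor in turn and express yield relative to complete medium, watching for gains and losses. Retain factors whose removal lowers yield, then test that combination in every group, because single omissions can miss redundancy.

You can skip IL-6, which helps prolonged passaging but is unnecessary for initial formation.

Support for this recipe is limited to one laboratory and one neonatal age, so step 5 is your own check. Pup cells may already make enough of some omitted factors, but that explanation is unproven. Always state the medium alongside any fold difference.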